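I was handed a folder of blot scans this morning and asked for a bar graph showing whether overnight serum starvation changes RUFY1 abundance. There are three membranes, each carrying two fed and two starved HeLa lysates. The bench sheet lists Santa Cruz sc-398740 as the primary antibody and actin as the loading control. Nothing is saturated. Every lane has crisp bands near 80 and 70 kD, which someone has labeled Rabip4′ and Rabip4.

My first instinct is to add the two bands, but the catalog number rules that out. With sc-398740 in HeLa, knocking down RUFY1 reduces the upper band and leaves the lower one. The band labeled Rabip4 has to be treated as non-specific, however crisp it looks.

How much would including it matter? If it stays constant and makes up a fraction f of the summed fed signal, I would observe (1 − f) × true fold change + f. Supposing f were one half, a real fall to 0.4 would read as 0.7. Normalizing to actin would not repair that.

Here is what I will do.

1. I will box only the 80 kD band and put the background box in nearby clear space. Neither box may touch the 70 kD band. Any samples with merged bands need a longer gel run.
2. With the image set to bright bands on black, I will compute S = area × (band mean − background mean) for that band and for actin, after confirming that both are in the linear range.
3. I will take S₈₀ / S_actin for each lane and divide it by the average fed value on the same membrane.
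4. I will ask for a blot of control lysate beside a knockdown targeting all RUFY1 isoforms, and measure it with identical boxes. The value should fall steeply. If much remains, either depletion was incomplete or my box contains something else.
5. I will label the axis "Long-isoform RUFY1 (Rabip4′), relative to fed" and explain the excluded band in the legend.

I cannot call this total RUFY1. The long form predominates in HeLa, but a little short form could be hidden under the lower band, and a total would need an antibody validated for both. The cross-reacting protein is unidentified and the evidence comes from one cell line, which makes checking our own lot worthwhile.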